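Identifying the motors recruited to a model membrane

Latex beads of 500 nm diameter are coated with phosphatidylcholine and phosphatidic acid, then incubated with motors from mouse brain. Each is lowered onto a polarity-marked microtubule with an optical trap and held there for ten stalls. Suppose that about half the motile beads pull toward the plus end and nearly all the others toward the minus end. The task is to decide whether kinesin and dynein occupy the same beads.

Only motors on roughly a tenth of such a bead's surface can reach the microtubule. Engaged motors and the coverslip probably hinder rotation, so ten stalls sample one patch ten times. Lipid diffusion is no reliable remedy, since a motor can cross the patch much faster than it binds.

To sample another patch, lift the bead clear, turn the trap off briefly, and watch it while it tumbles. Recapture it and return it to the same microtubule, allowing about 45 seconds for activity. Repeat, treating each active placement as one trial. Clear stalls in each direction establish that both motors are present.

Let p be the chance of a plus-end pull, estimated from one-way first placements. If all beads carry both motors, a fraction 2p(1−p) should reverse on one retest, which here is half. Separate populations give no reversals. The risk of overlooking a motor after n placements is pⁿ + (1−p)ⁿ, so six bring it below 5% here. Both formulas assume similar beads and independent placements.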